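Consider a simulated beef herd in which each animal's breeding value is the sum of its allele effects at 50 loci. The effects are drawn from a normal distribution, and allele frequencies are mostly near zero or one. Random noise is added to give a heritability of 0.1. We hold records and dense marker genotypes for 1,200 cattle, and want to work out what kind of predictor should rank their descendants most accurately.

A locus with frequency p and effect a contributes variance 2p(1−p)a². Both factors vary widely, so a handful of loci dominate. GBLUP assigns markers equal prior variance and cannot exploit this, whereas trees split preferentially near those loci. This probably explains why a tuned random forest can win despite additivity, particularly with few records and low heritability. Adding QTL dilutes the large signals, lowering forest accuracy while barely affecting GBLUP. Therefore, fit both to shared replicates at 50, 100 and 5,000 QTL, and compare their correlations with descendants' true values.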